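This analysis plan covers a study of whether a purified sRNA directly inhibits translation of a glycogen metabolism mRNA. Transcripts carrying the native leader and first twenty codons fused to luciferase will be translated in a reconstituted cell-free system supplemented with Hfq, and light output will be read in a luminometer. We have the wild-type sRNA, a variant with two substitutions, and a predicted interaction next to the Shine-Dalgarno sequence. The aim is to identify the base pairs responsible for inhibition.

One stretch of an sRNA can pair with two sites on a transcript, in a tube just as in a cell. Restoring only the predicted duplex may therefore leave the variant inactive and the wild type inhibitory, even when the prediction is correct.

Before making templates, we will list all complements to a 10–15 nucleotide window around the substitutions, across the leader and retained codons. The search will allow wobble pairs, be repeated with the leading hit masked, and include manual inspection for weaker matches.

Given two candidates, we will prepare unmodified, two singly compensated and one jointly compensated transcript, preserving initiation signals and predicted folding. Each will receive buffer, wild-type sRNA or variant. Fold inhibition will be that transcript's luminescence with buffer divided by its luminescence with sRNA.

Reversed specificity confined to the joint transcript will implicate both sites, with redundancy inferred if each single responds to both sRNAs. Gel shifts will check the reversal. A failed single repair will be recorded as inconclusive, while failed joint repair will prompt a review of folding and the prediction. We will not claim simultaneous binding without measuring stoichiometry.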